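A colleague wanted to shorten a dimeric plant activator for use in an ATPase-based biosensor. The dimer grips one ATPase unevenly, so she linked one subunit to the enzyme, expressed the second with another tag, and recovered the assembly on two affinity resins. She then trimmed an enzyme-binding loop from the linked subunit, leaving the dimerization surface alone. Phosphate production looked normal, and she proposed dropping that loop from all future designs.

The proposal needs evidence that the trimmed assembly survives the assay. Two resins show only that both chains were together when captured. Enzyme contacts can stabilize the entire particle, so losing a loop can free the unlinked subunit even with the dimerization surface untouched. Freed subunits pair into fully wild-type activator, which could stimulate the enzyme from solution and make a damaged design look healthy.

She should remake the original alongside both single trims and the double trim. From the second resin, she should pool only early fractions showing equal molar amounts of the chains on a gel, then gel-filter cold and assay promptly.

The deciding measurement is size exclusion with multiangle light scattering on each version, in sensor buffer at the working temperature. One species of the predicted mass, with normal activity, supports dropping the loop. Free activator dimer or material near double the mass means the phosphate came from a mixture. Rescue would still be an inference, which she could probe by titrating wild-type dimer into the double trim.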